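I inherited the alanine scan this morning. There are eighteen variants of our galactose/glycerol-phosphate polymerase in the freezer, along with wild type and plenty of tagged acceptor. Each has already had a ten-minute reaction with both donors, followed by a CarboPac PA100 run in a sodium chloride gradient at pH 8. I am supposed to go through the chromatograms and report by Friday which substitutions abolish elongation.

My first impulse is to integrate everything after the acceptor, since each repeat adds a charge. But each repeat also adds galactose, which pulls the peak earlier while glycerol-phosphate pushes it later. A weakened variant could add five repeats and leave a trace much like the blank. I cannot call anything dead from that.

I need a 25% polyacrylamide gel, checked first for its ability to separate known short products from acceptor. I'll repeat the reactions with 25 nM enzyme, 100 µM acceptor and 5 mM of each donor, alongside wild-type, no-enzyme and single-donor controls. I also want no-acceptor lanes, because these enzymes can start their own chains.

After quenching, I'll add one volume of 2 M sucrose and load plain acceptor on every gel. I'll photograph the fluorescence before staining with Alcian blue and silver, as the stain may miss the smallest products. Any acceptor-dependent ladder or smear that differs from the acceptor and single-transfer lanes means elongation survives.

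Doubtful variants get an overnight incubation with a hundredfold donor excess. Then the column becomes useful, because long polymer does elute late.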